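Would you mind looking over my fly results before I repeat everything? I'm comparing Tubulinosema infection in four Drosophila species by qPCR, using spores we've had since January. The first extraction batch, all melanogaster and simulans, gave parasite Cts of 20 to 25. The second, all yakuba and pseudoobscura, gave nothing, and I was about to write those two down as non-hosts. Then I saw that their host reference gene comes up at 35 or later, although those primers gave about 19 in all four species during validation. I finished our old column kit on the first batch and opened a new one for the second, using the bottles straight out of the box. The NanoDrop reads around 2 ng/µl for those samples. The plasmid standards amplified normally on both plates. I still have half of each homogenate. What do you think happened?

Most likely the new kit's wash buffers never had ethanol added. They usually ship as concentrates, and without it your DNA washes off the column. The late host Cts and negligible yield indicate failed extraction, while the standards show the qPCR worked, so yakuba and pseudoobscura are still untested.

1. Check the labels and add the specified ethanol, allowing for the volume already used.
2. Extract a spare fly first, looking for a host Ct near 19. If that fails, check the proteinase K and binding steps, or borrow a working kit.
3. Re-extract part of each saved homogenate, alongside a first-batch positive and a blank.

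You shouldn't need to repeat the infections unless a species stays negative with good host Cts. Then try freshly purified spores before calling it a non-host, as stored ones might infect only the easier hosts, though that is uncertain for Tubulinosema. In future, mix species across extraction batches so that a failure can't mimic resistance.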